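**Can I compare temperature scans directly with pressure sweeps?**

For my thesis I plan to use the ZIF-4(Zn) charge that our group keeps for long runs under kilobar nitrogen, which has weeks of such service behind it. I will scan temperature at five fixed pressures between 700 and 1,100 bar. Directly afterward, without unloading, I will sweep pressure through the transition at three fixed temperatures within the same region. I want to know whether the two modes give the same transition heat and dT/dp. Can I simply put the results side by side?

**Best answer**

You can. The comparison that goes wrong with this material is between fresh powder and powder that has been run under high-pressure nitrogen. That treatment lastingly raises the ambient transition by about 50 K and removes most of the signal. A fresh-powder temperature in your fit, or a fresh-powder heat as your benchmark, would therefore mix two materials.

Nothing fresh enters your comparison. Both sets will come from one long-exposed charge, measured back to back, and the two methods agree on exposed material. Here is how to compare them.

1. For each isobaric scan, subtract the baseline, locate the transition temperature and integrate the peak over time to obtain the heat.
2. Fit transition temperature against pressure for your five points, treating heating and cooling separately. The gradients are your isobaric values of dT/dp.
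3. For each isothermal sweep, subtract the background from compressing or expanding the gas. Then locate the transition pressure and integrate the peak.
4. Fit the three sweep temperatures against their transition pressures, again keeping the two directions apart. Use the same peak feature as in the temperature scans.
5. Match the directions. Compression and cooling both drive the framework toward its contracted form, while decompression and heating reopen it. Pairing them this way keeps hysteresis from looking like disagreement.
6. Divide all heats by the same total sample mass, and compare them at similar temperatures and pressures. Judge differences in heat and slope against the repeat scatter and fit uncertainties.

Any inactive material dilutes both heats equally, so it cancels in their ratio. The heat does decline over a year or more of storage and reuse, but you are not drawing on old measurements. Run the two series consecutively and put them side by side in your thesis.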